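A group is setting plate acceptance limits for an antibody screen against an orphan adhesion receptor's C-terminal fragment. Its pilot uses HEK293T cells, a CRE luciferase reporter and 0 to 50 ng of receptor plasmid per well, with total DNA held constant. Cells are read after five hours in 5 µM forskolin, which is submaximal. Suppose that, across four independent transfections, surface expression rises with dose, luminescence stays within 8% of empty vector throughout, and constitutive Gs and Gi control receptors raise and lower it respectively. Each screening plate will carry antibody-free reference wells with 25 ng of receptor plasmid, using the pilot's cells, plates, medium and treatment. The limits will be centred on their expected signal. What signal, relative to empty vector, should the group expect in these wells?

The reference wells will contain 25 ng of receptor plasmid, which lies in the middle of the pilot's range. Across that range, in four independent transfections, luminescence stayed within 8% of empty vector.

An adhesion receptor's C-terminal fragment is often expected to signal constitutively, because removing the N-terminal portion can expose a tethered agonist. For that to shift a CRE reporter, however, the fragment must be active and couple to a pathway that the reporter detects under these conditions. Neither is guaranteed for an orphan, and this construct has already been measured directly.

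Could the flat result be misleading? Failed expression or trafficking is unlikely, since surface expression rises with dose. A reporter ceiling is unlikely because forskolin is submaximal and the Gs control raises the signal further. The Gi control lowers it, so inhibition is detectable too. Constant total DNA removes differences in DNA load, and a stimulatory effect cancelled by toxicity would need an improbably close balance at every dose.

The receptor might signal through G12/13 or another route, or show a small effect without forskolin. Those possibilities bear on its biology and on which antibodies the screen can find, but they do not alter the forecast for these wells. The cells, plates, medium and treatment are those of the pilot, and no antibody is present to change receptor activity. I can find no stated difference that would prevent the pilot result from carrying over.

The group should expect about 100% of the forskolin-treated empty-vector signal and centre its limits on a ratio of 1.0. I expect the average to fall within roughly 8% of that value, although individual wells may scatter more widely. As the only precaution, I would set the width of the limits from replicate well and plate variability, since the pilot's 8% is not itself a tolerance interval. I am quite confident in this centre, because it is an interpolation within a responsive assay run under the same conditions.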